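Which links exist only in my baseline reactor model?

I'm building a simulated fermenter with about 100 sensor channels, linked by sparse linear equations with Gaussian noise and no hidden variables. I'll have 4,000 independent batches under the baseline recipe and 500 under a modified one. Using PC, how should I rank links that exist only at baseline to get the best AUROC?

Data like these arise when one recipe is run routinely and the other occasionally, so weak links are easier to detect at baseline. That makes trimming the baseline to 500 tempting, but for links unique to the bigger set, keeping full size gives an AUROC at least as high.

Repeatedly resample each set with replacement at its own size, run PC, and score each link as its baseline frequency minus its modified-recipe frequency. Weak shared links can still rank high. Save size matching for links unique to the modified recipe, and draw 4,000 baseline batches each time here.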